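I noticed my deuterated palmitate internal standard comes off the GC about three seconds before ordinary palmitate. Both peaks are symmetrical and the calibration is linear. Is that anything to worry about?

No, that's normal. Deuterated compounds usually elute slightly ahead of their ordinary counterparts because deuterium slightly weakens their interaction with the stationary phase. The shift grows with the number of deuteriums, and three seconds is unremarkable for a heavily labelled palmitate.

Just give the standard its own expected retention time, and make sure the integration limits and any selected ion monitoring window cover both peaks completely. With symmetrical peaks and a linear calibration, you can carry on with your samples.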